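What could be a better control than the other side of the same ear? Yet I read that when one face of a pigmented mouse ear gets repeated ultraviolet B, its deeper skin gains melanin while the shaded face loses some. Nobody knows why. Comparing the two overstates the gain, and it takes unirradiated animals to reveal this.

So being in the same specimen doesn't make a reference independent of the treatment.

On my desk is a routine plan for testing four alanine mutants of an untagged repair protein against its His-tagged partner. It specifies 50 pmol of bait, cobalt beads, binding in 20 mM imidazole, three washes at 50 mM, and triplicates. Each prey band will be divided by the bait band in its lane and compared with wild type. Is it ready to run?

Again the control is attractive because it sits so close to the action, and again that gives it a chance to respond and distort the comparison. The bait band is my shaded face, and a tube without prey would be my unirradiated mouse. The ear can't tell me the direction, however. Its reference falls, whereas the known behaviour in these pull-downs is a rise. That would penalise wild type most, and I might pass a damaged mutant as nearly normal.

Not quite ready, then. At this imidazole stringency, more bait can be recovered when prey binds, so dividing may erase part of each defect. I'll add bait-only tubes, plus each prey without bait. With input, beads and fraction loaded held constant, I'll convert bands to picomoles using each protein's standards and compare background-subtracted prey. I'll report bait recovery alongside, and restore the division only if all conditions match bait alone within scatter.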